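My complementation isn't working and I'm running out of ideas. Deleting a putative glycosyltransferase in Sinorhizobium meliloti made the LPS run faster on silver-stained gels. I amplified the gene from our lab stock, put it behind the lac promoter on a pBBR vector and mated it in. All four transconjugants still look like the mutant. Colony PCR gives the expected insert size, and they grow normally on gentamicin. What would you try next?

My best bet is that the plasmid isn't making functional protein. Colony PCR and gentamicin resistance only show that it arrived, and all four transconjugants would share any defect in the original clone.

Sequence the whole plasmid first. Check for PCR errors against your parent strain's sequence, and confirm that the insert faces the right way and has its own ribosome binding site. A bare coding sequence dropped out of frame into lacZ alpha may barely be translated. Check the start codon against homologues too, since a misannotated start could have cost you the N terminus.

If the sequence is right, expression may still be poor. The lac promoter is generally constitutive in S. meliloti, so IPTG is unlikely to help unless you've supplied lacI. I'd reclone from the mutant's direct parent with a proofreading polymerase, including 300 to 500 bp upstream to capture the native translation signals and any promoter. If the gene is inside an operon, keep lac driving it and include about 30 bp upstream.

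The next suspect is polarity, especially if you inserted a cassette or shifted the frame. Even a clean deletion can remove an overlapping gene's ribosome binding site. Compare downstream transcripts in mutant and parent by RT-qPCR, and try complementing with the downstream genes, both with and without yours. Rescue by the downstream genes alone would mean the phenotype belongs to them, and you'd want a new in-frame deletion.

Less likely is a second LPS mutation picked up during construction. If neither construct rescues, restore the gene at its native locus. If the LPS still runs fast, sequence the mutant and parent genomes and remake the deletion.

On the next gel, run parent and mutant with empty vector beside the new strains, all grown with gentamicin and matched by OD. Use a Tricine gel and load lightly, because partial rescue can be a faint upper band that overloading hides.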